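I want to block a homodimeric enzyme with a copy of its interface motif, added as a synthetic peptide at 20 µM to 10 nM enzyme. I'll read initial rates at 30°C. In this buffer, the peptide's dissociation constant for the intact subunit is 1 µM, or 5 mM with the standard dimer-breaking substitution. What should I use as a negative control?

The natural choice is the substituted motif, which is weakened but still able to bind. Such a remnant matters when concentration is high enough to compensate. That is probably why a point-mutant motif fused to caspase-9 can inhibit completely: the tether keeps it crowded against an intact site.

Your peptide is free in solution, so the site sees only the 20 µM that you add. You also know its affinity for the intact subunit. Even without competition from a partner, occupancy is 20/(20 + 5,000), or about 0.4%, against about 95% for the native peptide.

Go ahead with the point mutant. Add it at 20 µM, in the same solvent and with the same incubation as the native peptide, and compare their initial rates.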